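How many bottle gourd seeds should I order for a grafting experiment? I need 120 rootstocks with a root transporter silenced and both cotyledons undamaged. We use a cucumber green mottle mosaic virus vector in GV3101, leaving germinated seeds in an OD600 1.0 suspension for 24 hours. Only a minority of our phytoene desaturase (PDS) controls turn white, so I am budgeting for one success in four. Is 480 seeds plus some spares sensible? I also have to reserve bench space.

Your seeds are spending a whole day at OD600 1.0, a density meant for infiltrating leaves. Soaked bottle gourd tends to silence best near 0.4, where most seedlings can respond, and going up to 1.0 can cut success roughly fourfold. Your arithmetic is right, but you may be budgeting around an avoidable loss. Establish the yield at a lower density before placing the large order.

Grow the cultures under antibiotic selection for about 24 hours at 28°C, then resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. The amount of stock needed is the bath volume times the target OD600, divided by the stock OD600. Your present suspension would need 40 mL plus 60 mL of buffer to make 100 mL at 0.4.

Support for that exact value is thin, and cultivars may differ. Set up replicated PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, each with its own empty-vector control to reveal paleness caused by the inoculation itself. Give all the germinated seeds one day in the bath and sow them. Skip vacuum, wounding, surfactant and antioxidants, as the soak can work unaided.

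About three weeks later, count survivors and plants with bleached true leaves. For each density, calculate p, the number of graftable silenced seedlings divided by the number of seeds soaked. Adopt the density with the largest p. Bleaching cannot tell you how far your transporter transcript falls, so check that construct by RT-qPCR on roots at grafting age, and reduce p if fewer plants meet your knockdown threshold.

Finally, order 120 / (p × g) seeds, where g is the germination fraction, plus a margin for failed grafts. If p were 0.8 and g were 0.9, you would need 167 before that margin. Book the bench using your own values.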